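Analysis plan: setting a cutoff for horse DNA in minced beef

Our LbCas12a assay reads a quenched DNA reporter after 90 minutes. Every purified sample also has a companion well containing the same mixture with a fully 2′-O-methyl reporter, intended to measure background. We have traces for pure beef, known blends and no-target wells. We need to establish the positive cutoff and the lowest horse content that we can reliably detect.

The cutoff depends on a valid background, which the companion wells cannot be assumed to supply. Activated LbCas12a cuts fully 2′-O-methyl reporters, as it does phosphorothioate ones. Subtracting their fluorescence would remove real signal and could hide weak blends.

We will substitute a reporter with locked nucleic acid (LNA) at every position. Partial LNA would merely delay or relocate cleavage. Because evidence is limited and laboratories disagree, we will verify protection first:

1. Combine 50 nM enzyme, 50 nM guide and 200 nM of each reporter separately, with and without 20 nM target, for two hours at 37 °C.
2. Calculate (F − F0)/(Fmax − F0), using signals with target, without target, and from equimolar, fully digested DNA with matching labels. LNA must stay within noise of zero while DNA rises strongly.
3. Repeat with 500 nM reporter, requiring only full-length material on a denaturing gel.

We will then rerun the samples and set the cutoff three standard deviations above the corrected pure-beef mean. The detection limit will be the lowest blend exceeding it in at least 95 percent of replicates.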